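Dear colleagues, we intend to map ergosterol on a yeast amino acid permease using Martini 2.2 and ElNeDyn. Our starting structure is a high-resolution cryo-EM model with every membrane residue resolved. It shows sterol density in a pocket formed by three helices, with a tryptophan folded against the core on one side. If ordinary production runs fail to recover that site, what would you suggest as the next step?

A poor starting model is the common suspect, but yours is well resolved where it matters. The question is how much of it the simulation preserves. Where only the supporting structure is tied down, the parts that actually meet a ligand can rearrange, and monitoring the support tells you nothing about them.

Your tryptophan is such a part, since the network acts on backbone beads. If it rotated into the lipid, it might close the pocket and lead you to doubt good density. A tyrosine can considerably alter cholesterol binding this way in monoamine transporters. Whether your permease does the same is unknown.

We would first test the pocket's side chains against the atomistic structure. Map it to beads and plot the distance from the tryptophan's outermost bead to the core in your trajectories. If it moves out and stays out, run an atomistic simulation to see whether the movement is artificial. If so, restart with an internal restraint maintained through equilibration and production, and compare occupancies with and without it. Distant sites should barely change. If the ring never moves, leave it unrestrained.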